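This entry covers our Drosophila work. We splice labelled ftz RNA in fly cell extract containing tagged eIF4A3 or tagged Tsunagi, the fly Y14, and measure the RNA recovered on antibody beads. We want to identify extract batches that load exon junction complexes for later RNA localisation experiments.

Passing a batch on gently washed eIF4A3 beads risks mistaking spliceosome association for loading.

1. Divide completed reactions without crosslinking, since the closed eIF4A3–MAGOH–Y14 clamp is stable by itself.
2. Give one portion 1% Empigen BB during capture and all washes to shed merely recruited eIF4A3.
3. Require spliced RNA above tag-only background with both baits. Y14 binds indirectly but remains attached within the resistant clamp.
4. Run a human extract alongside, and compare recovery between buffers before rejecting batches. Resistance was established in human extracts and needs checking in flies.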